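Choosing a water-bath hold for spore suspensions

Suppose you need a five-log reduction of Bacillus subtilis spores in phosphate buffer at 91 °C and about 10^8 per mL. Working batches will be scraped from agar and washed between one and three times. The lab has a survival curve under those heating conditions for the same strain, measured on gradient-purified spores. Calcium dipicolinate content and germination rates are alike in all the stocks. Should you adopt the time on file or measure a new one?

Measure before adopting it. Under these conditions, crude plate-grown spores die more slowly than purified spores of the same harvest, so the filed time can leave working batches undertreated. This happens even when calcium dipicolinate, germination rates and core water match. The cause is unknown.

1. Start with two independent harvests, and record the growth method. A second harvest shows whether a difference repeats, and growth matters because the effect is weaker in liquid-grown spores.

2. Split each harvest into a once-washed portion and a fully purified portion. This is the essential step, because it compares your extremes of cleanup within one harvest. Allow about a week for purification and several days for testing.

3. Match preheating, storage time and starting viable counts. Differences in these could otherwise be confused with the effect of cleanup.

4. Heat the pairs together in your buffer at 91 °C, and plate timed samples until counts have fallen at least five logs. Results from another liquid or temperature may not transfer. Microscopy and supernatant absorbance at 280 nm reveal cleanliness, but neither is an established predictor of kill time.

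5. Plot log10(starting count/surviving count) against time, and read where each curve reaches 5. Do not multiply the time for a tenfold kill by five, because curves can bend.

6. Compare the times. If they agree well within your safety margin, one curve serves this range of purity. If the harvests disagree, work from the slower curve while testing more, since that errs toward sufficient heating.

7. If the preparations differ by more than replicate variation, first try fixing one cleanup procedure and taking the hold from the slowest-dying preparation you will use. Do not scale the filed time, as no correction factor is established.

8. Verify that hold in your actual tubes and bath, because standardizing alone does not guarantee the kill. Once it delivers five logs, adopt it, write the cleanup beside it, and repeat the comparison whenever that cleanup changes.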